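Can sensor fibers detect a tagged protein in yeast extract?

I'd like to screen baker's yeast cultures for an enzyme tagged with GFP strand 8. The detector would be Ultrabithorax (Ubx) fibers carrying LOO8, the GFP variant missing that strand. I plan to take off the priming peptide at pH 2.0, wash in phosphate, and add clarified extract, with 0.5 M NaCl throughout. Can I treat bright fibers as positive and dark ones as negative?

Not with those buffers, because even pure peptide would give you a negative. After stripping and washing at 0.5 M NaCl, these fibers recover no significant fluorescence. The likely explanation is that negative residues around the vacant pocket stick to positively charged Ubx and keep the peptide out.

Use 10–20 µm fibers made from 10% LOO8-Ubx and 90% plain Ubx to limit background. The essential change is to put **1.0–1.25 M NaCl in both the strip and the washes**. Strip for 10 minutes in 0.1 M glycine-HCl at pH 2.0, then give three 10-minute phosphate washes at pH 8.0. Avoid 1.5 M, where you can't tell signal from background.

Incubate some fibers overnight at 25°C with 120 µM pure peptide in phosphate containing 0.5 M NaCl, and others without peptide. Expect signal-to-noise of about 3.

Whether this carries over to extracts or lower target concentrations is still unknown. Compare untagged yeast extract with the same extract spiked with your tagged enzyme at realistic levels, and start screening only if the spiked sample is clearly brighter.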